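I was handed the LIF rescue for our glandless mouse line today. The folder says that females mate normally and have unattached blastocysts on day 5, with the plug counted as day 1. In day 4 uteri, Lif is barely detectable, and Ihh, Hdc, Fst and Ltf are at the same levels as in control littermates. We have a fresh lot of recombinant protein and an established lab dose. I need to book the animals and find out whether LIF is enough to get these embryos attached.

The progesterone targets are already at control levels on day 4, and Ltf is not elevated. That settles my injection day.

I would worry about timing if the gland defect came with a weak progesterone response. Priming can then run about a day behind, so LIF on the usual day fails even though a later dose could work. I would see that as low Ihh, Hdc and Fst with high Ltf, normalizing afterward. Normal serum progesterone alone would not have reassured me, but these transcripts report the tissue's actual response. This uterus is primed on schedule and lacks its LIF pulse.

So I will replace the pulse when it normally occurs. Mutants get our established dose or vehicle intraperitoneally on day 4. On day 5 I will inject blue dye and collect both groups, together with control littermates. I will count bands, stain for COX2 around the embryos, and flush any horns without bands to confirm that blastocysts were present. Nothing here justifies spending mice or protein on a later injection. I am booking day 4.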